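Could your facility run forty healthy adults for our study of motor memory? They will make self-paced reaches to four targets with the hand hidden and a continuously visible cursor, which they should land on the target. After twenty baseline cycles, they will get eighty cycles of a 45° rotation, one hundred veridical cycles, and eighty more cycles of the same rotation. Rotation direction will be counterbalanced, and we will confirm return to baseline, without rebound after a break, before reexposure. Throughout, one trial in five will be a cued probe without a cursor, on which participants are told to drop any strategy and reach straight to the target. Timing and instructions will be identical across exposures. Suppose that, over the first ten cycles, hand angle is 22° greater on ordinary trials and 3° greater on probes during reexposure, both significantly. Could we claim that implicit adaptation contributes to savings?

A 3° gain on probes means the hand went further from the target when people were told to reach straight at it. To credit that to implicit adaptation, we need everything else that moves the hand on those trials to be equal across exposures.

Much of it is. Leftover adaptation is unlikely after a hundred veridical cycles and a confirmed baseline without rebound. Counterbalancing handles a fixed directional bias, and matched timing gives adaptation similar opportunity to decay. Steering the visible cursor could affect ordinary trials, but probes offer nothing to steer. Adaptation also tends to centre on where people aim, but aiming further away should lower what you measure at the target, which works against your effect.

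The strategy itself, though, is far from equal. Your numbers imply about 19° more deliberate aiming during reexposure. What if people don't entirely drop it when cued? Carrying over just one seventh of the 22° difference would produce your 3°. With four reaches per cycle, you have only about eight probes per person in that window, so missing roughly one cue in each exposure could do it, because the second lapse carries a larger aim. A slight pull toward recently repeated movements could contribute too. Identical instructions cannot equalise errors that grow with the aim, and forty participants could make such a bias significant with implicit adaptation entirely unchanged.

Inspecting individual probes might reveal outright lapses, but would miss a small carryover on every trial. I would measure it in a separate control group, with veridical feedback and instructed aiming markers that reproduce the hand angles of each exposure, using your probe schedule. They would have no rotation to adapt to, so their probe difference would estimate what aiming and repetition alone produce.

We can run your forty, but I would add that group and make the claim only if your probe gain reliably exceeds theirs. The implicit contribution may be real. On these numbers alone, I would be confident only of savings that is mostly strategic.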